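Endosomes carrying the enzyme IRAP can almost vanish from dendritic cells after knockdown of Sec22b, possibly through misrouting. The knockdown is meant only to interrupt delivery from the endoplasmic reticulum. Since losing IRAP itself impairs antigen presentation, that delivery route may receive too much credit. Any intervention in shared machinery can remove more than was intended, and so inflate the importance of its target.

Consider a case from enzymology.

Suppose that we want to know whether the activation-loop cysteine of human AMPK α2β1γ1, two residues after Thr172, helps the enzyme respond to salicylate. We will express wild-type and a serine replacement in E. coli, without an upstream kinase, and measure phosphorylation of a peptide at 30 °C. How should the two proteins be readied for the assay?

The substitution corresponds to the knockdown, and the thiol to the delivery route. The overlooked casualty could be a phosphate on β1-Ser108, which stabilises the drug pocket. Its loss would make the cysteine seem more directly involved than it is.

That candidate comes from the related α1 complex. There, bacterial wild-type is about 60% autophosphorylated at Ser108, while C176S has none detectable and remains activatable. For α2 this is only a suspicion, so first blot both untreated proteins for pSer108 and pThr172, with total α and β1 as loading controls. Unlike a missing organelle, a missing phosphate can be supplied in a tube. If the proteins differ, incubate both with CaMKK2 and MgATP until the two sites reach a plateau, confirm equal occupancy by mass spectrometry, and only then add salicylate.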